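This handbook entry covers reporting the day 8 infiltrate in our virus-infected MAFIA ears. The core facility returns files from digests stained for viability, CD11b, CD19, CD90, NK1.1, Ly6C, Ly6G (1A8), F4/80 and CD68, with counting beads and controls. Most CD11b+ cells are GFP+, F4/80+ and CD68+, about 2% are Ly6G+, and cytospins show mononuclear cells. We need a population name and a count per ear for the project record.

The usual approach is to call GFP+F4/80+CD68+ mononuclear cells monocytes/macrophages, and its flaw is that Ly6G+ cells in inflamed skin can share that whole description without apparently coming from monocytes. This matters when Ly6G+ cells are plentiful or unmeasured, particularly after the first week. Here they were measured with a specific clone and make up about 2% of the gate. The usual reading is right, so proceed normally.

1. Gate live singlets. Dead cells bind antibodies nonspecifically, and doublets combine the markers of different cells.
2. Exclude CD19+, CD90+ and NK1.1+ events, then select CD11b+ cells. Some lymphocytes express CD11b and would otherwise enter the myeloid total.
3. Record the small Ly6G+ fraction on its own line and continue with the Ly6G− cells. The remaining 98% is an upper limit on the monocyte/macrophage share, because it can also contain dendritic cells and eosinophils.
4. Set GFP, F4/80 and CD68 gates against fluorescence-minus-one controls, using nonreporter tissue for GFP. Skin digests are autofluorescent, so gates drawn by eye can admit negative cells.
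5. Calculate cells per ear as gated events divided by bead events, multiplied by beads added, and divided by the fraction of the ear digest stained. Percentages alone do not show how large an infiltrate is.
6. Enter the result as "predominantly monocytes/macrophages," followed by the markers, the antibody clone and the harvest day. This lets a later reader see that most cells were shown to be Ly6G−.

No additional staining or reporter cohort is needed for this record. The name applies to the day 8 harvest, and any other harvest should be read from its own files, because the dominant population can change over time.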